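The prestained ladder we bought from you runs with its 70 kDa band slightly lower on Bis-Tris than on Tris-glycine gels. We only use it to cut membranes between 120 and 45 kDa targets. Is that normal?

Yes, that's normal. The dyes attached to prestained proteins affect their migration differently depending on the gel's pH and buffer, so the same band has a slightly different apparent size on Bis-Tris and Tris-glycine gels. It can also differ between MOPS and MES running buffers.

Your targets are far enough apart that this won't matter. Keep cutting at the 70 kDa band, which leaves a comfortable margin on both sides. A quick Ponceau stain beforehand shows the lanes and helps you cut straight. If you ever need to estimate a size, use the ladder's values for your particular gel and buffer, or an unstained standard.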